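What can a set of agreeing replicates still miss? In vaccine testing, it can miss the cohort. Rabbits immunized in one batch may yield antibodies of similar potency, while another batch responds differently to an identical vaccine. Nobody knows why, and assaying everything together doesn't remove the difference.

In vesicle fusion assays, it can miss the labelling. Signals that repeat well may weaken when the two vesicle populations trade probes, possibly because some vesicles fuse repeatedly. Both kinds of replicate hold an important source of variation constant.

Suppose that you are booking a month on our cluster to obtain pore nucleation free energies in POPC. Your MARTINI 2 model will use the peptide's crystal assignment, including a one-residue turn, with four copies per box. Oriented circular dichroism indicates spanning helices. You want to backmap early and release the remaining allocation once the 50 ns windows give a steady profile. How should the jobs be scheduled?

That stopping rule looks only within one preparation. When a starting state relaxes more slowly than the run lasts, steadiness can simply mean that nothing has escaped. Your assignment is the shared batch or labelling scheme. Its hinge can admit U-shaped peptides that take microseconds to straighten, so you could release your allocation holding a smooth profile tens of kJ/mol too high.

Schedule the coarse-grained work first, and assign a continuous helix, as your spectra support. Unlike a rabbit cohort effect, this problem has a visible cause that you can inspect before spending heavily. Book 5 µs for the defect hold and 500 ns to equilibrate each window, for each of three replicas. Because other groups' results are mixed, add a pause to count spanning and U-shaped peptides before backmapping, and count again afterwards. Release the allocation only after those counts, and consider using any spare time for a hinged preparation, reported separately.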